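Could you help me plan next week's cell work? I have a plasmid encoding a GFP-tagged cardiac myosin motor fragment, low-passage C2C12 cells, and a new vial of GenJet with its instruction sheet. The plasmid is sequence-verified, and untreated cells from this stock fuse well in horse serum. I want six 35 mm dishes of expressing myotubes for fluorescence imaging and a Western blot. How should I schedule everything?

Transfect the myoblasts while they are attached, and start differentiation that same day. The sheet has you treat trypsinized cells in suspension, which impairs fusion and leaves a few small, dim myotubes.

1. Seed 300,000 cells per dish and wait for about 95% confluence, roughly 36 hours.
2. Per dish, combine 2 µg plasmid and 8 µL GenJet in 200 µL serum-free DMEM. Allow 15 minutes at room temperature.
3. Replace the growth medium with another 200 µL serum-free DMEM to keep the cells covered, then drip on the complexes.
4. After 20 minutes at 37°C, add 2 mL warm growth medium.
5. Wait 3.5 hours, rinse with PBS, and add 2 mL DMEM with 2% horse serum, 1 µM insulin, 25 mM HEPES, and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic.
6. Feed daily. On day 7, check for elongated myotubes, image, and harvest.

This schedule rests on limited experience with one myosin fragment, so use spare dishes to check your harvest day.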